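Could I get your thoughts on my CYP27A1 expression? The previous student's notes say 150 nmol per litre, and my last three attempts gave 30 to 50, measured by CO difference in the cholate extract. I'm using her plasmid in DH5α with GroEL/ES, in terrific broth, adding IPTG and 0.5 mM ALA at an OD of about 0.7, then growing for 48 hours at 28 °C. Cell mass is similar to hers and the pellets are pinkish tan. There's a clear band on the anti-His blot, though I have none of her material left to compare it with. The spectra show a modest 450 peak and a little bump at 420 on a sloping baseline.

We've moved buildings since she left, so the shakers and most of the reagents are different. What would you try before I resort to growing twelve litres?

Check the measurement first, since turbidity and incomplete reduction can hide mitochondrial P450.

1. Ultracentrifuge the extract, add CO before fresh dithionite, and scan until stable. Compare reduction with adrenodoxin, its reductase and NADPH. A bigger peak means you were undercounting.

2. Blot equivalent amounts of extract and leftover pellet. If most stays behind, check lysis and try fresh cholate.

3. Confirm chaperone induction. If the plasmid is pGro7, it needs arabinose (1 to 4 g/L).

4. Measure the shaker's actual temperature, then compare small cultures at 26 and 28 °C and two shaking speeds, using fresh ALA at 0.5 and 1 mM and fresh transformants.

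If nothing helps, try her brands of yeast extract and tryptone, and nickel-purify one litre to establish the real yield before scaling up.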